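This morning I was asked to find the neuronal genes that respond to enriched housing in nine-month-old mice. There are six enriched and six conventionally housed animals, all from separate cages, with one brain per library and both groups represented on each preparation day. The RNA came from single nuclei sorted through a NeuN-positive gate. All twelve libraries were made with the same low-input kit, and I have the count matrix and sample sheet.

Before fitting anything, I want to know how these samples came to be called neurons. Adult brain preparations can mislead when the neurons are simply the flow-through left by a non-neuronal antibody cocktail. Poorly labeled endothelium or oligodendrocytes can then come along. Labs have mixed results with that approach, so anyone using it should check markers before deciding on CD31 or anti-O4 beads.

These nuclei, however, were collected because they stained for NeuN. Anything unlabeled went to waste, so that route of contamination is absent and I have no reason to request extra depletion. The libraries also share one preparation method.

I'll go ahead with the usual analysis. I'll confirm that the counts include intronic reads, as suits nuclear RNA, and look over depth, identity markers and sample clustering as I always do. Then I'll filter out barely expressed genes and fit the raw counts in DESeq2 with preparation day and housing in the design. I'll report housing fold changes at a 5% false discovery rate and describe them as changes in neuronal nuclear RNA.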